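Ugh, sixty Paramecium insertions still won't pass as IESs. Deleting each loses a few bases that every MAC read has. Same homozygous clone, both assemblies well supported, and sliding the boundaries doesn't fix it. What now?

My best bet is that those bases are real MAC sequence sitting between two closely spaced IESs. An aligner will often merge two insertions separated by a tiny retained segment into one, so deleting the whole thing loses that segment, and no boundary shift restores it.

Take the MIC sequence with about 100 bp of each flank and search inside the insertion for the missing bases. Enumerate pairs of TA-bounded deletions, each leaving one TA, and keep those that reproduce the MAC sequence exactly. A few bases will match by chance, so favour pairs where both pieces are at least about 26 bp and have the usual IES end consensus.

- If a pair fits, look for reads with only one piece excised, ideally from developing MACs. These support separate excision. Annotate two IESs, flagging ambiguous splits.
- If none fits, check whether you have paired the MIC locus with the wrong MAC paralog, using several kilobases of flank and uniquely anchored read pairs.
- If the pairing holds and the bases occur nowhere suitable inside, Sanger sequence both forms at a few loci, and keep them as noncanonical junctions meanwhile.

Try five by hand before scripting all sixty. If it works, rerun the exact reconstruction test on your accepted IESs, since any mismatch tolerance could have let merged pairs through.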